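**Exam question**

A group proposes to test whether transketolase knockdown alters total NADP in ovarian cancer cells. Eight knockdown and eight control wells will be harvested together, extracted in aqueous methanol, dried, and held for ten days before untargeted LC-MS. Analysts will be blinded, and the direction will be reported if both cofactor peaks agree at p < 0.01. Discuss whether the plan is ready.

**Model answer**

The design puts processing and storage between the living cell and the measurement of labile molecules. Unless such molecules are stabilized, their original forms give way to later ones. Respiratory syncytial virus antigen illustrates this, since its F protein refolds irreversibly during refrigeration even though nobody has treated it.

Here, NADP+ and NADPH probably degrade and interconvert. Equal holding times don't guarantee equal losses, because the knockdown may change what else the extract contains. Both peaks could shift together, significantly and misleadingly, either upward or downward relative to controls.

The plan is not ready, because an untargeted result cannot by itself establish even the sign of this change. The group should compare it with nicotinamide riboside and pentose phosphate intermediates, and remeasure about five fresh wells per condition. These need cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid, three minutes on ice, and neutralization with 9 µL of 15% ammonium bicarbonate per 100 µL. Targeted LC-MS should follow that day, with fresh calibration and spike recovery for each form in both conditions. The direction to report is that of the validated total per protein.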